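In mycobacteria, a dose of the protonophore CCCP that raises ethidium accumulation can produce no detectable rise in a drug, even though depleting a transporter from a proton-driven family does raise it. Validating CCCP with ethidium and trusting the drug result can therefore make you discard a protein that limits accumulation. Your best bet is to keep proton-driven pumps as candidates and test them genetically.

This isn't a like-for-like comparison, because the drug assay uses roughly 40-fold denser cells, a longer incubation, washes and an engineered strain. Substrates may differ in sensitivity to the proton gradient, or CCCP may simply fail under those conditions.

Before interpreting a negative CCCP result, split one culture and measure ethidium and your drug, with and without CCCP, at the drug assay's density, medium and duration. If ethidium does not respond, first try lowering the density or titrating CCCP.

This genetic approach is workable, though not shown to identify efflux more accurately.

1. Choose candidates, for example from a transposon screen, and confirm that knockdown sensitizes cells.

2. Deplete each by inducible CRISPR interference for 18–24 hours. Include uninduced cells, a non-targeting guide and same-family non-hits.

3. Fix half of each culture for one hour in paraformaldehyde, using 2% for ethidium or 4% for LC-MS. CCCP should raise ethidium only in live cells, and a known wall defect should raise it in both. Check these controls at 4% too.

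4. Incubate cells at an OD600 of 7.5 with 20 µM drug for four hours, wash twice cold and measure by LC-MS. Calculate A = pellet signal / (initial medium signal × optical density), normalizing both signals to an internal standard.

5. Calculate A(depleted) / A(undepleted) separately for live and fixed cells across biological replicates. A ratio above one only in live cells suggests efflux, while a rise in both suggests leakiness. Check permeability separately with calcein AM.

6. Complement with the guide-resistant operon, alongside a similarly expressed, predicted inactive version. Measure accumulation, because growth can partly recover without drug levels detectably falling.

The mismatch is known for linezolid and the MmpL protein MAB_2303 in Mycobacterium abscessus ATCC19977 at 50 µM CCCP. Check before relying on CCCP with other drugs or species. It remains useful in dilute, short ethidium assays, where it agrees with knockdown. Even consistent genetic results do not prove pumping, since the protein could restrict entry in a way that fixation masks.

By default, report a negative result as "no detectable CCCP effect", keep proton-driven candidates, and measure the drug itself after knockdown and complementation.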